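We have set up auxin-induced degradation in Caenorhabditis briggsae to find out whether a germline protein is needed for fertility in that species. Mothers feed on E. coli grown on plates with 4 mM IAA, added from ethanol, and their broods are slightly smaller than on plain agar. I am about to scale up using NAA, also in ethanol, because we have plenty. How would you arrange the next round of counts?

Count pilot broods on both IAA and water-dissolved K-NAA, the potassium salt, starting at 1 mM. Give IAA an ethanol-matched control, give K-NAA plain plates, and include untagged mothers everywhere. The two can yield different phenotypes, with neither consistently better, so your small effect needs both.

At 4 mM, NAA in ethanol, like IAA, may grow less food than K-NAA, and underfeeding reduces broods. Evidence for the lawn difference is sparse, so inspect identically seeded plates first and feed equal amounts of concentrated bacteria if they differ.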